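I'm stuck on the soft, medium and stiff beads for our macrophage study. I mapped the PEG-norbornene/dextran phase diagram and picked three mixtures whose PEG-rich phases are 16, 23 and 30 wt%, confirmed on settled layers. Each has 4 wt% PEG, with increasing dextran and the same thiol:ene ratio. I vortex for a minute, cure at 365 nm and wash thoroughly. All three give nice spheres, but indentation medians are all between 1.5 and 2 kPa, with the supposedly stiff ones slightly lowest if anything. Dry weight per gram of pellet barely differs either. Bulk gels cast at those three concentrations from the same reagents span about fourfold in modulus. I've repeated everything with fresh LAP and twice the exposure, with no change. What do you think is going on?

My best bet is that the beads match because all three mixtures contain 4 wt% PEG overall. Tie-lines and settled layers describe equilibrium. Vortexing appears to partly homogenize the phases, so with a prompt cure, polymer content follows overall PEG instead. That fits your dry weights and explains why extra light did nothing.

More dextran also raises the ratio of dextran-rich to PEG-rich volume, which tends to soften beads, possibly by drawing cross-linker away. That could put your "stiff" beads lowest. Your bulk gels keep all their thiol.

Try 2.2, 3.5 and 5.3 wt% overall PEG along your 30 wt% tie-line at the same thiol:ene ratio, so the volume ratio falls as PEG rises. Cure immediately every time, since a long wait raises polymer content and can cut yield. Dry fractions of identically packed pellets should rise roughly linearly with PEG, though less than proportionally. Fit modulus against both PEG and volume ratio to choose your recipes, indenting plenty of beads because they scatter widely. You may not get the full fourfold range.

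If the moduli stay flat, centrifuge each original, complete, uncured mixture and assay both layers with Ellman's reagent. Cure some of each PEG layer as a slab, with and without topping up to the intended thiol:ene ratio, and indent after overnight swelling alongside your usual bulk gels.

- If the layers give equally soft slabs and topping up restores the spread, it's partitioning. Raise the dithiol separately for each recipe, trying 1.5, 2, 4 and 6 times the present amount. Expect an optimum, since more diffuses in during curing and excess leaves dangling ends. A cleaner fix is a 5 to 10 kDa PEG-dithiol or four-arm PEG-thiol, which should follow the PEG, though you'll need to recheck the phase compositions.

- If the layers already span fourfold, that points back to mixing. You can equilibrate for 30 minutes in the dark, redisperse gently and cure in a thin layer, but check dry weights, since remixing may undo the separation.

- If your usual bulk gels also converge after swelling, the fourfold range was an as-cast difference. Vary cross-linking through arm length or thiol ratio instead.

If you need beads soon, emulsify your three bulk precursors in mineral oil with about 2% Span 80, which keeps a water-soluble cross-linker with the PEG. Whichever route you use, sieve to a common swollen size and check endotoxin, which dextran can carry, because macrophages respond to both.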